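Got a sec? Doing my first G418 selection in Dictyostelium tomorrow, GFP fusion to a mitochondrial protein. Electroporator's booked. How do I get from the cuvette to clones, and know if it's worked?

Let the cells recover overnight, select in 10 µg/mL G418, and expect colonies in one to two weeks. This assumes AX2 or AX3 in HL5.

1. Harvest log-phase cells, at about 1 to 3 million per mL, and wash twice in ice-cold H50 buffer. Mix 5 million cells in 100 µL with 5 to 10 µg of plasmid in a chilled 1 mm cuvette. A standard H50 setting is two pulses at 0.85 kV and 25 µF, about five seconds apart. Include a no-DNA control and, ideally, a known GFP plasmid.
2. Rest the cuvette on ice for five minutes, then transfer the cells to a 10 cm dish with 10 mL of HL5 at 22 °C.
3. Add G418 after 16 to 24 hours. Change the medium gently every two or three days. The no-DNA cells should round up and detach within about a week.
4. Once colonies appear, clone by diluting to about 0.3 cells per well in 96-well plates with G418. Alternatively, plate 50 to 100 cells with Klebsiella on SM agar and pick plaque edges after about four days into HL5 with G418 and antibacterial antibiotics.
5. Screen six to twelve clones for GFP overlapping with MitoTracker, and check for full-length fusion on an anti-GFP blot. HL5 is autofluorescent, so give the cells an hour or more in low-fluorescence medium before imaging. Freeze good clones early.

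It has worked if the no-DNA dish clears and your clones show mitochondrial GFP. If that control survives, titrate fresh G418, trying 20 µg/mL. If only the GFP control gives colonies, suspect your DNA prep or a toxic fusion, and try an inducible vector for the latter. Favour moderately bright clones, since overexpression can clump mitochondria.

Tonight, check that GFP is on the C terminus if your protein has an N-terminal targeting sequence, because an N-terminal tag usually blocks import.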